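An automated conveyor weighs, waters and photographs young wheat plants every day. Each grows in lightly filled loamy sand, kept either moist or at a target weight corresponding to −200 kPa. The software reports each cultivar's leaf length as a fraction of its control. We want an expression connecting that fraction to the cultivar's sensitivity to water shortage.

The target weight fixes soil strength as well as water availability. Water content determines both suction, s, and penetration resistance, Q, which can climb from about 0.3 to 1 MPa here despite light filling.

To a first approximation, a cultivar's fractional loss of leaf length is

D = wΔs + mΔQ,

where w and m are its sensitivities to water shortage and root impedance. Every dry pot has the same target, so ΔQ = kΔs with a common k, giving

D/Δs = w + km.

More imaging or replication cannot split this sum. The second term may dominate, since 0.75 MPa alone shortens wheat leaves by roughly 10–20%.

To estimate m, make Δs zero. Stand sand columns in nutrient solution, with the water table 30 cm below the surface. Load a 14 cm disc with 17 kg, or a foam dummy, for about 0.75 versus 0.2 MPa. Then m ≈ D(columns)/0.55 MPa.

Measure ΔQ in the conveyor pots with a penetrometer and compare mΔQ with D. Linearity is only an assumption, but similar sizes and rankings support impedance as the cause.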